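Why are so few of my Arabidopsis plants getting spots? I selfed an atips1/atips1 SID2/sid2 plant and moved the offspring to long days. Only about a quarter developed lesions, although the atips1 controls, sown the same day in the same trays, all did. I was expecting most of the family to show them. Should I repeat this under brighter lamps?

Your controls show that induction worked, and a quarter is the expected fraction. Though usually recessive, sid2 can suppress atips1 lesions with a single copy, giving three clean plants per lesioned one. Dominance has to be established for each trait and background.

Keep the lamps as they are, test your counts against both 3:1 and 1:3, and genotype both classes, since the evidence comes from one allele combination. Lesioned plants should be SID2/SID2. Among clean plants, expect two heterozygotes for every sid2 homozygote, so never label one a double mutant by eye.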